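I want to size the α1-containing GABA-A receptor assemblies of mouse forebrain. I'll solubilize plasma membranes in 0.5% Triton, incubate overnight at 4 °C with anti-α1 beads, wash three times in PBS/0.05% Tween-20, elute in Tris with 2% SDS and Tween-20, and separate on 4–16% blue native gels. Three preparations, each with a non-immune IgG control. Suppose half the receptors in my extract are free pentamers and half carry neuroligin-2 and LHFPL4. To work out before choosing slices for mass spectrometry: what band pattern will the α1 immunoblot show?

Let's follow α1 from the membrane. Triton will leave some scaffolded synaptic receptors in the pellet, but your half-and-half mixture describes the extract, so that loss is already counted. The beads should capture both forms. Overnight binding and washing may shed some neuroligin-2 and LHFPL4, though these mild conditions should preserve the pentamers. If everything survived, you would see roughly 250–300 kDa receptors and a larger complex.

The decisive step is elution. At 2%, SDS is at the concentration used in denaturing sample buffer, about ten times that in typical gentle elutions. Even without heat, it should strip off the partners and separate the noncovalently associated subunits. Tween could temper it through mixed micelles, but only at an amount comparable to the SDS, far above your wash concentration. Blue native electrophoresis will not reassemble the receptors, so α1 from both populations ends up as the same species, with some possibly aggregating.

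SDS will also release antibody unless it is crosslinked to the beads. Unreduced IgG could appear around 150 kDa or above if your secondary recognises it, although the non-immune lane should expose that.

Expect mainly a broad, low α1 band, corresponding to the roughly 50 kDa subunit with its apparent size shifted by detergent and dye, perhaps with smearing or residual oligomers. You should not expect two bands reporting your 50:50 mixture. Before cutting slices, switch to native elution with competing epitope peptide, or test much lower SDS, and compare it with untreated Triton extract on the same gel.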